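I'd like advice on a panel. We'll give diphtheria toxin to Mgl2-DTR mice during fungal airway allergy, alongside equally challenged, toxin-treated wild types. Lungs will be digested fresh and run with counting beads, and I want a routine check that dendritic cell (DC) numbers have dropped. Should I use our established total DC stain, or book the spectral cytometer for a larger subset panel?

A total over mixed populations can fail when the responding part is swamped or counterbalanced. That is why isolating all copies of a protein complex can miss a change in the few bound by a kinase. It also happens with repeated CD11c-directed depletion in allergic lung, where CD64+ inflammatory DCs increase enough to hide conventional DC losses, and only subset counts reveal success.

Your receptor, however, is driven by Mgl2. In this allergy model, Mgl2-directed depletion does lower total lung DC numbers, so the total can show the drop you are asking about. Use your established stain, and calculate depletion as 1 − (mean treated count / mean control count).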